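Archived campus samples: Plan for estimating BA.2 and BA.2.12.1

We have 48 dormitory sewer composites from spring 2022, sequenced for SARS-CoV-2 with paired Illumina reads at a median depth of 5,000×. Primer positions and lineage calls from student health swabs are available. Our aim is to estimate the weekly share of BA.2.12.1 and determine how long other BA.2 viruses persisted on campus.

A quick fit using one barcode per lineage could make BA.2 disappear too early or linger too long. Genomes circulating that spring had mutations beyond their lineage roots, and any shared with a neighbor can pull abundance across the boundary. Neither 5,000× coverage nor narrow bootstrap intervals would rule this out.

We will therefore fit haplotypes, meaning individual genomes, using WEPP. Inputs will be reads, primers, the reference and the entire lineage-labeled mutation-annotated tree covering spring 2022, with inferred ancestors. Read placement will nominate candidates, whose proportions will be fitted by minimizing depth-weighted absolute allele-frequency differences. After pruning and neighbor searches, we will sum haplotypes into BA.2.12.1 with its aliased descendants and all other BA.2. Weeks with indistinguishable haplotypes across those groups will receive a pooled estimate.

We will interpret the tail cautiously, since accuracy is best above 25× per haplotype, or about 2,500× overall for one at 1%. Checks will use simulated mixtures of real spring genomes and the swab calls, allowing roughly a week's lag.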